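An immunologist would naturally assume that a cell type's defining marker finds all its members. Yet among Thetis cells, immune cells of mouse lymph nodes, one subset carries so little of the marker RORγt that requiring it can exclude many of that subset's members in young mice.

Likewise, someone sorting single-cell expression patterns may dismiss any whose genes correlate poorly. After a chromatin regulator is perturbed, such a pattern can be real, possibly because cells each activate a different handful of genes. Both workers lose whatever departs from their picture of a good example. That brings me to your proposal.

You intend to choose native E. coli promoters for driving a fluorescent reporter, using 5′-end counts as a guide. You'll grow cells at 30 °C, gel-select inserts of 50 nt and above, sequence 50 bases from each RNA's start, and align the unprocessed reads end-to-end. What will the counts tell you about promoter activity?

Your aligner also has a fixed picture of a good example, so its mistakes won't be evenly spread. Complete matching is its marker, and short inserts with adapter attached are the dim cells or untidy patterns. Promoters that generate them will seem to initiate less often than they do.

Despite the gel, such inserts can account for about half a library, so please count adapter-bearing reads. Trim their 3′ ends, realign, and try progressively shorter 5′ prefixes on the rest, stopping near 14–16 nt.

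Here the comparison needs care. Recovered Thetis cells belong in one total, but your short inserts can come from different loci and may be abortive transcripts, which would make no reporter. That interpretation is tentative, but pooling could overstate useful output. Tabulate each promoter by insert length, and draw your shortlist from the full-length column, with the short counts beside it.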